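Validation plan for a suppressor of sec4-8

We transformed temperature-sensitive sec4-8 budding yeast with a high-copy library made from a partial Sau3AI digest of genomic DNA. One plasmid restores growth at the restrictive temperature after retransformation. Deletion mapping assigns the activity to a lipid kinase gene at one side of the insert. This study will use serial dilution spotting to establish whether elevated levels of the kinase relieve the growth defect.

Customary validation repeats the rescue with an HA-tagged subclone, but this can reproduce an artifact. An insert that stops within the gene gives the kinase a vector-derived tail, and C-terminal HA may disturb the terminus in the same way.

Both cloning junctions will be sequenced to verify the start and stop codons. Any readthrough will be translated, with missing and added residues recorded.

The primary outcome will be rescue by the full-length, untagged gene, amplified from wild-type DNA with its promoter and 3′ UTR and placed in the library vector. Every plate will also carry the original isolate, the HA version and empty vector. We will declare dosage suppression only if untagged rescue resembles that of the isolate.

Should it fail, we will compare a freshly built library variant with the whole kinase bearing an unrelated tail, under matched regulatory sequences. Growth with both will implicate terminal alteration. Inactivating substitutions in a working construct and the original plasmid, with protein levels checked, will test the need for catalysis. The report will name the exact suppressing allele.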